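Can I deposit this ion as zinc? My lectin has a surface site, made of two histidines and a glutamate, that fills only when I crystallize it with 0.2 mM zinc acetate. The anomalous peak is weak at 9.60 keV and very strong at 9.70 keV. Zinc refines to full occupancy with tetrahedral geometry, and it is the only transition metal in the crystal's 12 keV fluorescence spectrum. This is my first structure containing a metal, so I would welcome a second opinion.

A hasty verdict of "possibly mixed, collect more data" would understate what you have already established. You can deposit it as zinc.

That warning belongs to experiments in which someone adds a weak binder, such as manganese, and sees a histidine/carboxylate site fill. Zinc from labware, reagents or the protein generally binds such ligands more tightly and may take much of the site. The added metal still gives a jump at its own edge, so the mixture goes unnoticed unless the site is also measured across the edges of zinc and any other metal that fluoresces.

In your case, the usual intruder is the very metal you added, and you have already measured on both sides of its edge. That jump puts zinc at the site. Your spectrum also offers no rival, although nickel, copper, cobalt, iron and manganese would all be excited at 12 keV.

Finish refinement normally, check the residual density, and describe the two datasets and the spectrum in your methods. No further beamtime is needed for this assignment.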